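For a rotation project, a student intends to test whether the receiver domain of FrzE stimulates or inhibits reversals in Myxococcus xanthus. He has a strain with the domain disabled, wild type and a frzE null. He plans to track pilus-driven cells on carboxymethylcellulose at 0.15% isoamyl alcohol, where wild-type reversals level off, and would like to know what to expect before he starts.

He should first widen the plan to include all three strains at zero, about 0.04%, 0.075% and 0.15% alcohol.

Question 1. What will the added doses reveal?

At low stimulus the domain mutant reverses more than wild type, because it has lost a brake. Above about half the saturating dose it stops reversing. At 0.15% alone it would resemble the null, and he would mistake an inhibitory domain for a required activator.

Question 2. Would the drop prove that excess signal jams the switch?

No. That is one possibility, but the domain may instead be needed to reset the switch under strong input. Deleting the positive regulator FrzZ partly restores reversals, which fits excess signaling without proving it. Toxicity cannot be the whole story, since the mutation also cuts reversals when a hyperactive receptor replaces the alcohol.

Question 3. What should he check, and then conclude?

He should verify that cells keep moving and that scored reversals are real, for example by requiring a FrzS-YFP pole switch. If the mutant curve crosses from above wild type to below it, he should show it in full and conclude that the domain is a brake whose loss halts switching under strong drive.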